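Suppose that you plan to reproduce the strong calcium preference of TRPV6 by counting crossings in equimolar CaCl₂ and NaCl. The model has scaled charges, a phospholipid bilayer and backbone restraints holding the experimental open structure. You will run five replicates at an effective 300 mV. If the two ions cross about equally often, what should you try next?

A drifting pore structure is the usual suspect, but the restraints hold this backbone in place. Consider instead that a rare process has been hurried along by force, on the assumption that its outcomes keep their proportions. Discrimination that depends on one species obstructing another can fail once the force supplies enough energy to overcome the obstruction.

In this case the force is the field, and the likely obstruction is bound Ca²⁺. Simulated CaV1 goes from strongly selective at 100 mV to roughly indifferent at 200 mV, probably through weakened block or easier Na⁺ bypass. TRPV simulations trend the same way, although their threshold may differ. A poor ratio at 300 mV could therefore lead you to discard a sound model.

The next thing to change is the voltage, because the values commonly used to speed sampling can erase selectivity. Keep the structure and parameters, and repeat at about 100 mV or less, taking voltage as scaling factor times field times box height. Allow tens of microseconds across replicates. At both voltages, also compare Na⁺ conductance with and without Ca²⁺. If the field was responsible, the lower voltage should restore both the block and the preference. Report each ratio separately with its counting interval, and compare only the low-voltage one with physiological measurements.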